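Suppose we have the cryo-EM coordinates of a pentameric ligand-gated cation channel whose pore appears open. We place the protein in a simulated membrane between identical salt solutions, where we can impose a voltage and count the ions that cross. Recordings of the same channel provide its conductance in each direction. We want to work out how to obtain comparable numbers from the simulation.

Begin with the path. An incoming ion reaches the vestibule through either the apical opening or the lateral fenestrations, and then crosses the pore. Roughly,

1/G = 1/G_pore + 1/(G_apical + G_lateral).

An open pore makes only the first term small. If the imaged extracellular domain is too compact, the second can dominate. These terms also depend on direction: inward flow drains a poorly supplied vestibule, whereas outward flow fills it from the pore. Restraining the deposited coordinates preserves this bottleneck, so inward current can be severalfold low despite plausible outward current.

It follows that the entrances must relax before anything is fixed. Ease the protein in with 5 ns of backbone restraint at 5 kcal/mol/Å², 20 ns of release and 25 ns unrestrained. Since domain motions can need upwards of half a microsecond, continue with about four 1 µs replicates, free of voltage and backbone restraints. Tether the agonist with distance restraints near 0.25 kcal/mol/Å².

Relaxation shows as plateaus in domain RMSDs, pore hydration, and pore, apical and lateral radii, so only subsequent frames qualify. Conductance varies among frames, so take at least two, with hydrated pores and representative fenestrations, before learning their currents. A collapsed pore disqualifies a frame.

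A field can deform the protein, so now restore 5 kcal/mol/Å² backbone restraints, centered on each selected frame. Add the deposited structure as a control. Voltage drops across the box height Lz, giving E = V/Lz. Use 0, ±100 and ±250 mV, with three or more 150 ns runs apiece, extended when counts are low. Then I = Q/t, for net charge Q transferred in time t.

Because the error is directional, fit the two slopes separately and test both, and their ratio, against experiment. Investigate leftover rectification by tracing ion routes and simulating the transmembrane domain alone, which removes the entrances but overstates conductance. Practical support comes from a single channel variant, and outward conductance can overshoot, so measure the improvement against your control.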